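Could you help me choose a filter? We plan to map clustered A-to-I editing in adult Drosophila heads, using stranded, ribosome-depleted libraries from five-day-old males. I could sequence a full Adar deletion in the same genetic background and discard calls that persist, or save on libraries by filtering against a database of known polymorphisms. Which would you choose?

Your first option treats one mutant as having none of the activity. That goes wrong when a second enzyme carries on the work, since genuine products get thrown out as artefacts. Human ADAR1 knockouts can have this problem: ADAR2 can preserve almost half of clustered Alu editing, largely in introns. Reports are mixed, so anyone using mammalian cells should check against a double knockout.

Flies, however, have only one ADAR gene. Once it is deleted, no relative remains to edit those clusters, and persistent mismatches point to genomic variants or technical errors. A database would miss both misaligned reads and variants private to your stock.

Use the deletion. Find clusters in the wild type, recount the same regions in the mutant, and discard well-covered calls that are unchanged. That one mutant is all the negative control you need.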